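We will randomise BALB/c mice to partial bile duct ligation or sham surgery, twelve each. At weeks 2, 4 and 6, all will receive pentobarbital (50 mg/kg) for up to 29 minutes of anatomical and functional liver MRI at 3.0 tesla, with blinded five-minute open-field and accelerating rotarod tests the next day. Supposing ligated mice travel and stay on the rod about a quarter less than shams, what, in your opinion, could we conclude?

Let's put the two groups side by side. Both get surgery, anaesthesia and three scans, so any alternative explanation has to affect ligated mice more.

We might first suspect the scanner, since noise is stressful and strong fields stimulate the vestibular system. But exposure is under half an hour at 3 tesla, under anaesthesia, and any imbalance should fade long before the next day. Shams get the same exposure, so we would need a large, lasting effect specific to ligation, which is unlikely.

Pentobarbital could act unequally, because the liver clears it. Its half-life in mice is roughly an hour, though, and even if we triple that, under 1% remains after 24 hours. With unligated lobes still working, residual sedation is a poor explanation for a 25% deficit. Recording the time to regain righting would reveal any extreme delay.

So we can conclude that partial bile duct ligation reduces spontaneous activity and rotarod performance by about a quarter under these conditions. We cannot yet say why, because fatigue, malaise, muscle loss and impaired coordination can all lower these scores. Calling it hepatic encephalopathy would need further evidence, such as ammonia and brain measurements.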